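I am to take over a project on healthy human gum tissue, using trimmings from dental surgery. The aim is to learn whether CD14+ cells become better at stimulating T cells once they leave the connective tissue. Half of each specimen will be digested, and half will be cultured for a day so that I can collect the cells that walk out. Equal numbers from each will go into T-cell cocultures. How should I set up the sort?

My first thought is one CD14 gate, but equal cell numbers would not guarantee the same kinds of cell. In healthy human dermis, one-day emigrants can be essentially the CD1c+ dendritic-like subset, while CD1c− macrophage-like cells stay inside. Even there the direct evidence is sparse and results differ among labs. In gum it is only a risk, but such a shift in composition could pass for a gain in function.

I will therefore stain for CD1c. After gating live CD45+HLA-DR+CD3−CD19− cells and excluding autofluorescent and XCR1+ events, I will split the CD14+ cells using a fluorescence-minus-one control for each preparation. I will collect both fractions and check their identities with other markers, since this is a different tissue.

Before any cocultures, I need counts of both subsets from two or three donors, covering the fresh digest, the emigrants with adherent cells included, and the digested remnant. If negatives go missing or positives increase overall, I will culture each sorted fraction for a day to look for death or conversion. If only positives leave and negatives remain, I will compare positives with positives. If both leave, each gets its own coculture.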